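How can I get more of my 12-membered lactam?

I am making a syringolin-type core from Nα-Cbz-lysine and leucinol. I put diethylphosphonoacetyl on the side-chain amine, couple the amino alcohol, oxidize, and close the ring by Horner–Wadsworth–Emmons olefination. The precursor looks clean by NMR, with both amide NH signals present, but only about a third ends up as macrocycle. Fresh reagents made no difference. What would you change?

Remake the precursor with a temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. Chains with two secondary amides often close poorly, and this change typically brings yields to around 80% or better.

The position is crucial. The lysine–leucinol amide looks like the natural hinge, but Dmb there can stop cyclization entirely, probably by crowding the neighboring aldehyde. Evidence on that site is thin, so test it on a few milligrams if you are curious.

Install Dmb before the phosphonoacetyl group. Warm Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Acylate the collected solid with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. Couple leucinol with PyAOP/DIPEA, then oxidize with Dess–Martin periodinane (1.2 equivalents).

Add the washed, crude aldehyde over two hours to Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and stir overnight. Check for the monomer mass and a vinyl coupling near 15 Hz. Finally, 9:1 TFA/thioanisole at 50 °C for four hours removes Dmb and Cbz together.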